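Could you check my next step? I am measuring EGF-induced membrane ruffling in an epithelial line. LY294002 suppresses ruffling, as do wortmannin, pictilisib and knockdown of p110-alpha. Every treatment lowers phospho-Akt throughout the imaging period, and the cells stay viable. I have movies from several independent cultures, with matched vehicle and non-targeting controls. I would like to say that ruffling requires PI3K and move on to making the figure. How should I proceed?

Go ahead with that conclusion. The time to hold back is when a kinase assignment rests on a single compound. LY294002 and the PKC inhibitor Go6983, for example, reportedly share effects on L-type calcium channels, so they can make one channel-dependent movement look dependent on two kinases. Lower phospho-Akt, good survival and repeatability would not distinguish those explanations. In that position I would ask for different inhibitor chemistries, activators and direct channel blockers.

Your result already holds across unrelated compounds and depletion of the enzyme itself. A side effect of LY294002 cannot explain lost ruffling in knockdown cells that never received it, so you have no need to add a channel experiment.

Score the movies blind to treatment, using the same time window and definition of a ruffle throughout. Calculate the fraction of ruffling cells per culture, then compare each drug with vehicle and the knockdown with its non-targeting control. Plot the culture values and confidence intervals beside the phospho-Akt data, and state that PI3K is required for normal EGF-induced ruffling in this line.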